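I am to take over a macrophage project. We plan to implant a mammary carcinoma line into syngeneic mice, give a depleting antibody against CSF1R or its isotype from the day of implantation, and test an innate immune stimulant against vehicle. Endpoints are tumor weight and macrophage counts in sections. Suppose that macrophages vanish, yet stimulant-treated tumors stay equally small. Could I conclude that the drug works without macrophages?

Incomplete depletion is what most people would ask about, but the sections would have answered that.

What bothers me is treating a receptor as the property of one lineage while adding abnormal cells of another. Specificity extends only as far as someone has looked. A mouse gene-deletion driver regarded as kidney-specific also acts in the spine, possibly causing deformities that are then attributed to the kidney.

My overlooked site could be the carcinoma. If it displays CSF1R, the antibody might hold it back even as the drug loses its effector cells, and I would call necessary macrophages dispensable. This is only a suspicion here, although MOPC315 myeloma reportedly expresses CD4 and is slowed by anti-CD4, probably directly.

Until I exclude a hit on the tumor, then, the macrophages' role would be undetermined. Before ordering mice, I will stain the line and dissociated untreated tumors with our depleting clone, using Fc block and gating out dead cells and leukocytes. If the carcinoma is positive, I will delete its Csf1r gene and check that it still grows, responds to the drug and escapes direct antibody action before using it for depletion.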